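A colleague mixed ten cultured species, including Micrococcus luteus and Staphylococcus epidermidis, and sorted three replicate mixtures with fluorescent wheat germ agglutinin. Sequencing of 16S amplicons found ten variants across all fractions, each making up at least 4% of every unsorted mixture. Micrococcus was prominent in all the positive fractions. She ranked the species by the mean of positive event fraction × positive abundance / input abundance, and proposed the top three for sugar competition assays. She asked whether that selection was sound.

Her selection is sound. An enrichment ranking can miss binders when they recur in positive fractions but go undetected in the input. Such organisms cannot be scored and deserve separate culture tests, even if they resemble skin contaminants. Here, every variant makes up at least 4% of every input, so each has a measured denominator and nothing has been left out. Micrococcus should be judged by its score like the others. She can proceed with her top three, checking in pure culture that a competing sugar reduces the staining.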